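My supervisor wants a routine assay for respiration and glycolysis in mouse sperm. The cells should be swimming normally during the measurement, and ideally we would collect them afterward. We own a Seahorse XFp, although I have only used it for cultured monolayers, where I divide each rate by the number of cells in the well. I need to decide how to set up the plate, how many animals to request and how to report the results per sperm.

My first instinct is to stick down a million sperm, but that prevents free swimming. Simply leaving that million loose would give too little signal. The probe encloses 2 µl out of 200 µl, so it sees only 1% of a suspension.

The answer is to load about eight million per well, putting 80,000 in the chamber. I would have feared hypoxia, but oxygen recovers during mixing and waiting, and basal rates should hold for roughly 50 minutes. Two mice should cover six wells.

I will prepare cauda sperm at 100 × 10⁶/ml with wide-bore tips, finishing any bicarbonate-dependent capacitation first. Six uncoated wells get 80 µl each. I will centrifuge at 1,300 × g for a minute, reverse the plate and repeat. Then I will exchange the supernatant for 200 µl of modified Tyrode's medium (37°C, pH 7.4, NaCl in place of HEPES and bicarbonate) and resuspend the pellets. The two blanks get medium alone.

The program needs 12 minutes of equilibration, followed by cycles with a two-minute mix, one-minute wait and three-minute reading. I will average cycles three to six, since the first two tend to wander. For basal respiration, I subtract what remains after 1 µM each of rotenone and antimycin A. For glycolysis, I subtract the acidification remaining after 50 mM 2-deoxyglucose, remembering that respiratory CO₂ also contributes.

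At the end, I will mix each well, count 10 µl and divide each rate by (sperm per µl × 2 µl). My monolayer habit would put me about 100-fold too low, while settling would push the corrected figure too high.

This load is not a proven optimum, so I will check for drift and incomplete oxygen rebound, mixing longer or loading less if necessary. Before trusting recovered cells, I will compare motility from drug-free wells with an aliquot held equally long.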